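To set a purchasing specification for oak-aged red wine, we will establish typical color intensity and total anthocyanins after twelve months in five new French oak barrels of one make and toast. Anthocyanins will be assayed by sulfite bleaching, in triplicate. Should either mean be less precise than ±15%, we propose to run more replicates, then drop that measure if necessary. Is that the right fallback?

Review: One of these measures is what is left after a large correction. Such leftovers inherit the full variation of the original readings, including real differences between samples that no repetition removes.

Here, sulfite-resistant color is deducted from total pigment color, and a year of polymerization leaves little behind. Probably for that reason, the between-barrel coefficient of variation can reach 30–50%, about ten times that of color intensity. Your fallback could therefore end by discarding a useful measure.

Even eliminating assay noise would only reduce a typical 37% to 36%, leaving you in need of some two dozen barrels. Instead, try HPLC or the pH-differential assay on the same barrel samples. Limited evidence from other wines puts them at 3–10%, for reasons unknown. If either achieves 10% here, five barrels will meet your target, and you should write that method into the specification.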